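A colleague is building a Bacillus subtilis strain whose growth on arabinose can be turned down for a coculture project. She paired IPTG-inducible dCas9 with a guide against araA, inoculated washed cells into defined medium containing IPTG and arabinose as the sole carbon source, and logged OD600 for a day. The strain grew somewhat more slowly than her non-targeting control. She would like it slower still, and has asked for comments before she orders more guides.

Before replacing the guide, she should try inducing it later. Her cells met IPTG while still adapting to arabinose, and that does not necessarily give the strongest phenotype. Knockdown varies among genetically identical cells, so the weakly repressed ones may have left lag first and dominated her readings. This mechanism remains a hypothesis, but induction in early exponential phase can bring the lowest growth rate down to little more than half of that obtained by inducing at the start.

Support is limited to one Pseudomonas operon under leaky IPTG control, so her repeat should carry both schedules on the same plate.

1. She should wash an exponential preculture that has never seen inducer, adjust it to OD600 0.1 in arabinose medium, and fill wells with 180 µL.
2. The comparison wells receive 20 µL of tenfold IPTG immediately. A 2.5 mM stock gives 0.25 mM, for instance.
3. With readings every quarter hour, she should watch for ln(OD) to begin a linear rise, then give the delayed wells the same dose. Uninduced wells receive water.
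4. At that moment, the expected plateau must be more than eight times the current OD, both blank-corrected. This leaves three doublings to thin out existing AraA. Long-lived proteins may require more than six.
5. Recording should continue to at least 24 hours, as the first doubling or two may look normal.

For analysis, she needs local slopes of ln(blank-corrected OD) over short moving windows. One fit would average away a late slowdown, and the cultures may finish at the same density. The minimum after induction should be judged against the earlier rate and against induced non-targeting cells at matching density, so that arabinose depletion is not credited to the guide.

Rescue by added glucose would support a specific catabolic block. If both schedules prove ineffective, stronger dCas9 expression is worth trying.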